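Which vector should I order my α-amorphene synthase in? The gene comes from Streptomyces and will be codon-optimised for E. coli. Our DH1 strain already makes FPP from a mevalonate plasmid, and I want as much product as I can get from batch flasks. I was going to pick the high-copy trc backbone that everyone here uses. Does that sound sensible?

Order it under T7 on a ColE1-type backbone, and switch to DH1(DE3), because ordinary DH1 cannot transcribe from T7. Keep the mevalonate genes at a moderate level, such as lacUV5 on p15A.

With trc, even an optimised, high-copy gene can yield too little synthase to keep pace with FPP, which then inhibits mevalonate kinase. T7 can roughly triple titre with bacterial synthases, though a plant enzyme may gain just 20% or so. That guidance rests on few enzymes, so check yours against trc using the same host and pathway plasmid.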